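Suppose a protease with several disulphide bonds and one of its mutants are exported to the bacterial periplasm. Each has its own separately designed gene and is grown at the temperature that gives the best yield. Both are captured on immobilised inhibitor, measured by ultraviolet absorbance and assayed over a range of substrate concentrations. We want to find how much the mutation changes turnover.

Remake both proteins from one gene background at one temperature. To see why, let q be a preparation's average activity relative to fully functional enzyme. Then Vmax = q × kcat × [total enzyme], so

measured kcat ratio = true ratio × q(mutant)/q(parent).

Inhibitor capture requires only binding and cannot guarantee q = 1. Codons and temperature may shift q severalfold, imitating a mutational effect. Matching them removes that source of inequality, although the mutation itself could still affect folding. This folding explanation is inferred from sparse evidence, so check it by titrating active sites in independent preparations.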